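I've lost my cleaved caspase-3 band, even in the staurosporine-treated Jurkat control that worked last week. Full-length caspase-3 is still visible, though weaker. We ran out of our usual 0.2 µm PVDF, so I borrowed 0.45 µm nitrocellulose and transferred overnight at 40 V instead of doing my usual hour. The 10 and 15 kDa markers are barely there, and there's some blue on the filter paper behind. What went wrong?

You almost certainly transferred the cleaved caspase-3 straight through the membrane. The fragments are only about 17 and 19 kDa, and 0.45 µm nitrocellulose retains small proteins poorly, especially overnight. The faint small markers and blue filter paper are the giveaway. Full-length caspase-3, at about 35 kDa, is retained better, so it only weakened.

Run a fresh gel and return to 0.2 µm PVDF, prewetted in methanol, with your usual one-hour settings. Nitrocellulose with 0.2 µm pores also works. For a wet tank, 100 V for 45 to 60 minutes in cold buffer is typical. Use 20% methanol and no SDS to help small proteins bind. Reprobing the current blot won't recover what has been lost.

If you're stuck with the 0.45 µm membrane, try 30 to 40 minutes at 70 to 100 V, put a second sheet behind the first, and probe both. Letting the membranes dry before blocking also helps retention. Try this with the Jurkat control before using precious samples.

Before adding antibody, check that the 10 and 15 kDa markers are strong and that Ponceau shows protein below 20 kDa. If they look good but the control is still blank, use a fresh antibody dilution and a new lysate aliquot, or make more control with 1 µM staurosporine for three to four hours. It also helps to cut the membrane at about 25 kDa and image the lower half separately, so you can expose longer without glare from the full-length band.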